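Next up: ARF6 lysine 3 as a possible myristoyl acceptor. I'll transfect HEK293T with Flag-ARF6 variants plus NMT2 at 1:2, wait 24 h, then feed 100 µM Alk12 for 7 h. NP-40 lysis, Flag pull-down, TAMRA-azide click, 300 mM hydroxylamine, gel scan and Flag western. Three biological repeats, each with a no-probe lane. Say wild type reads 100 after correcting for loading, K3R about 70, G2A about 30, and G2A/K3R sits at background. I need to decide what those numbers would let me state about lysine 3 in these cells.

The obvious reading is that ARF6 has two acceptors. G2A removes the usual N-terminal glycine site but keeps about 30% of the signal, and that remainder disappears when lysine 3 also goes. K3R alone loses a similar amount, which fits. The no-probe lanes define background, the Flag western accounts for recovery, and hydroxylamine strips thioester-linked probe, so the surviving label behaves as an amide.

What could undo this is the extra NMT2. An abundant transferase, given 7 h with 100 µM probe, might drive a reaction that it rarely performs at its natural level. That would matter if I were claiming that endogenous ARF6 normally carries this modification, or estimating how much does. My question, though, is whether lysine 3 acts as an acceptor in these transfected cells. More enzyme could raise the amount of lysine labelling, but the label would still be on lysine. Could the excess be labelling ARF6 indiscriminately? Then G2A/K3R, which sees the same NMT2 and retains every other lysine, should light up too. It sits at background, so the reaction is site-selective.

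The two comparisons also support each other. G2A against the double mutant shows lysine 3-dependent labelling when glycine is unavailable, while wild type against K3R is consistent with it occurring when glycine is present. The tidy sum of 70 and 30 is not an occupancy measurement, since each mutation can alter how well the neighbouring site is used.

The straightforward reading holds. If the three repeats agree, I can state that, in HEK293T cells co-expressing NMT2, Flag-ARF6 incorporates a myristate analogue through a hydroxylamine-resistant linkage that requires lysine 3 and does not require glycine 2, supporting lysine 3 as a second myristoyl acceptor.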